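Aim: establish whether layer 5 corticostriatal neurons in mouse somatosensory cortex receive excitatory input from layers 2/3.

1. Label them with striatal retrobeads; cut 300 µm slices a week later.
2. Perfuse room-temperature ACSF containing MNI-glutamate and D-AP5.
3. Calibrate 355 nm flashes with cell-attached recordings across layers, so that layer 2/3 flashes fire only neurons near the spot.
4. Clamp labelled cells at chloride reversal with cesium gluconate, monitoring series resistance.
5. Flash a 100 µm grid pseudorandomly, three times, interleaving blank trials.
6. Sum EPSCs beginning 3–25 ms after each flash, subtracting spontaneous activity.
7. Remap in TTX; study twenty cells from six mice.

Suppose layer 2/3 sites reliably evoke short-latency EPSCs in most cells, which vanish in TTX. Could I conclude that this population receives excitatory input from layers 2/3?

Layer 5 pyramidal cells send apical dendrites through layers 2/3, so uncaged glutamate could excite the recorded cell directly. Such currents usually begin within roughly two milliseconds, although dendritic filtering could delay some into the scoring window. The TTX map resolves this ambiguity, because direct responses persist without action potentials, whereas the stated responses vanish.

TTX sensitivity alone does not locate the presynaptic cells. A superficial flash might fire other layer 5 neurons through their dendrites, or recruit an intermediate neuron, since an extra synapse adds only a few milliseconds and would fit inside the window. However, the cell-attached calibration across layers shows that these flashes fire only nearby neurons. Single cortical connections typically supply roughly a millivolt or less, against the 15 to 25 millivolts needed to reach threshold, and D-AP5 further limits recurrent excitation. Passing axons are also an unlikely source, because glutamate does not readily fire them.

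Chance events are too infrequent to explain the result. At a rough spontaneous rate of five per second, a 22 millisecond window contains about 0.1 events, so reliable responses at the same sites would stand well clear of the blanks. Pseudorandom ordering gives local receptors time to recover, and each flash consumes only a tiny fraction of the caged compound in the bath. Clamping at chloride reversal minimises inhibitory currents, and any error in distal voltage control would mainly distort amplitudes.

Room temperature may delay some presynaptic spikes beyond 25 milliseconds, and slicing severs some connections. Both effects would cause input to be underestimated, so neither undermines a positive finding.

The conclusion is therefore justified with high confidence, and no change is needed. The result would show that the labelled layer 5 corticostriatal population receives functional excitatory input from layers 2/3, very probably through direct connections. The remaining risk of an undetected relay is small, and the claim does not depend on every cell being connected or on this input being the strongest.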